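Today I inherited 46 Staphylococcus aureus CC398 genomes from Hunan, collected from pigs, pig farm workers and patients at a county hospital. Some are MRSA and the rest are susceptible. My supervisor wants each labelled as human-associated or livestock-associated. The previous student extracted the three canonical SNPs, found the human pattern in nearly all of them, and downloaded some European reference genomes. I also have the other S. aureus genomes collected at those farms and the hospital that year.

What does the human pattern actually tell me? It says that these isolates are outside the classic livestock lineage of Europe and North America. China's own animal-adapted clade, which includes pig MRSA, is outside it too. Copying the calls, or cutting a tree in two, could undercount livestock ancestry and suggest human-to-pig transmission that never happened.

My priority is therefore Chinese animal genomes. I must not filter for MRSA, since most of the regional clade is susceptible. I will add regional worker and patient genomes, broaden the international references, and build a recombination-masked core-genome tree. The SNPs will serve only to find the classic clade.

Next I will overlay host, SCCmec, resistance genes, scn, chp and sak throughout, and label by supported clade:

- I will call members of the clade with livestock SNPs classic livestock, expecting tet(M) in most.
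- I will call isolates regional livestock if they have human SNPs, sit with animal isolates and lack a complete immune evasion cluster. Support would come from tet(L), aac(6')-aph(2'') and erm(B), often on one island, and perhaps fexA or an SCCmec partly resembling type IX.
- I will call isolates human-associated if they have human SNPs and sit with human isolates. These should generally retain immune evasion genes, and hospital MRSA typically have a truncated type V SCCmec.
- I will leave everything else unresolved.

The wider collection can supply local markers. A gene qualifies if it occurs in at least 70% of both isolates and sequence types from one setting and under 30% of both from the other. Counting types restrains any dominant clone, though my farm markers may still mostly describe CC9.

Finally, I will check that hosts and genes agree across each clade. No single gene settles it: hospital ST239 and ST5 often carry aac(6')-aph(2''), and pig MRSA can lack fexA. A patient isolate in the animal clade shows ancestry without proving animal contact. With so few farm CC398 MRSA sampled, I must let my own tree tell me the proportions.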